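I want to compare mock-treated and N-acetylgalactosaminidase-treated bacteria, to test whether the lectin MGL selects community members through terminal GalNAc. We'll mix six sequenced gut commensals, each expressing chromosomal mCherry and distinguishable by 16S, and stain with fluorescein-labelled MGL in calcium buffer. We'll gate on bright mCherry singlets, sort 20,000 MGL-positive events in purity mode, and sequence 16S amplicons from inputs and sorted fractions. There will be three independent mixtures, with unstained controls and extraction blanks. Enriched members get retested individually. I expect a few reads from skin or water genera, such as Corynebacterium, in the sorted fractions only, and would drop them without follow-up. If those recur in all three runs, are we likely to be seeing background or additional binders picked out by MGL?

An unexpected genus could reach a sorted fraction either as a cell selected by the sorter or as material introduced independently of selection. The two routes can be weighed against the design.

To be selected, a cell must be present in the stained mixture and pass both the MGL gate and the bright mCherry gate. The mixture contains six defined, labelled strains, and a stray skin or water organism would carry no mCherry, however well it bound MGL. Some corynebacteria make red-fluorescent porphyrins, but these are excited mainly by violet light and should not mimic bright mCherry. A contaminant could ride along attached to a labelled cell, but it would have to be rare enough to escape detection in the inputs and still pass repeatedly as a singlet. Purity mode further limits passengers sharing a droplet, and any that slipped through would not be evidence of binding.

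Introduction outside selection is much easier. Twenty thousand bacteria at a few femtograms each supply only about 0.1 ng of DNA before extraction losses. Trace DNA from reagents, tubes or sheath fluid can therefore contribute visible reads, while being swamped in a more concentrated input. This predicts a few skin and water reads confined to sorted fractions. It also predicts recurrence, because independent mixtures still pass through the same kinds of reagents, fluidics and handling. Matching reads in extraction blanks would support this origin, although clean blanks would not exclude it, since they bypass the sorter.

It remains to consider whether dropping these reads could distort the intended comparison. The six members have known, distinguishable 16S sequences, so unrelated genera will not be mistaken for them. Removing a few foreign reads leaves the ratios among the six unchanged in both mock-treated and enzyme-treated samples. Enriched members will also be retested individually, so the binding conclusions will not rest on amplicons alone. Tracing the exact source of the stray DNA would change none of those conclusions.

A few such reads are therefore best read as background, even if they recur in all three runs. They can be dropped without follow-up, and the experiment can proceed as planned.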